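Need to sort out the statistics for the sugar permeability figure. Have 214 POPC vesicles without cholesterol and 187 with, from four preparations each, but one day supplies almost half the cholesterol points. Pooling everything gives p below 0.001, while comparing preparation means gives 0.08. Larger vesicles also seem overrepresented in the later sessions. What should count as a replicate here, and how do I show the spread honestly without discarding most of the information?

The preparation is your replicate, so n is four per condition. Vesicles from one preparation aren't independent, which makes the pooled p value misleadingly small. Your 0.08 is the defensible result, and it leaves the effect uncertain rather than showing there is none.

1. Plot every vesicle as a faint point colored by preparation, with the four means on top (a SuperPlot). Give both counts in the legend.
2. Compare equally weighted preparation means, so the big day can't dominate. Use log permeability if skewed, with a paired test if the conditions were run side by side and Welch's otherwise. Report the effect with its 95% confidence interval.
3. Plot permeability against radius within each session. Exchange rates depend on size, so check that you converted them to permeabilities using volume over area (r/3 for a sphere).
4. To adjust for size using every vesicle, fit a mixed model with cholesterol and radius as fixed effects and preparation as a random effect, plus day if shared. Use Kenward-Roger degrees of freedom, and expect similar uncertainty.
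5. Check that the effect holds without the big day and within a common size range.

If you need a firmer answer, fix a number of additional paired preparations in advance. About 20 to 30 vesicles from each is usually plenty.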